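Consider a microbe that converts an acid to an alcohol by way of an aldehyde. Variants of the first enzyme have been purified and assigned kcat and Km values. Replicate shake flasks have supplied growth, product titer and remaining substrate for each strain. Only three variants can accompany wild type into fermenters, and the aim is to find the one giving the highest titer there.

Start with the aldehyde pool, A. It fills at v = kcat × S/(Km + S) per enzyme, where S is the internal substrate concentration. With enzyme concentration E and total removal rate R, dA/dt = E × v − R.

Removal has a ceiling. Below it, A settles and extra activity can yield extra product. Above it, A climbs, damages the cells and halts conversion. Titer can therefore peak at modest activity. Flasks may keep every strain below the ceiling, while higher fermenter flux pushes the fast ones over. Ranking by speed or flask conversion can thus discard the eventual winner.

Because the peak's position is unknown, the runs must span the activity range. Keep every variant with normal growth and roughly wild-type flask titer, whatever substrate remains. Compute v relative to wild type over plausible S, and compare kcat/Km as well. Select the slowest survivor, the best flask producer, and one bridging the largest remaining interval.

This argument shows only that slow can win, and experimental support is sparse. Check by tracking product, acid, biomass and ideally aldehyde, then replicating the leader.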